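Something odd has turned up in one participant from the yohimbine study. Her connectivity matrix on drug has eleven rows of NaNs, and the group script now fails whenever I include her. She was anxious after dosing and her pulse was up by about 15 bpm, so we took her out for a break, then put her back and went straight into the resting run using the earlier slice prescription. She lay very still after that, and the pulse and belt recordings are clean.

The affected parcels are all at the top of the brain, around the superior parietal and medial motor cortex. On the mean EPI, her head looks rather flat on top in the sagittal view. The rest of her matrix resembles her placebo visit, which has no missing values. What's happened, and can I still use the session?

The top of her brain was almost certainly outside the slices. She went back in at a slightly different position, so the old prescription missed the vertex, giving the flat top and eleven empty parcels whose correlations are undefined. Those data can't be recovered, but the rest of the session is probably usable.

To confirm, overlay the unmasked mean EPI on her T1 and look for cortex continuing above the last slice. If that cortex is actually present in the raw EPI, the mask has clipped it, and remaking the mask will restore the parcels.

Otherwise, I would do the following:

- Check the registration, since a truncated brain can be stretched to fit. Align the EPI rigidly to her T1, and don't rely on a field map acquired before the break.
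- Calculate coverage for every parcel, because neighbours may be partly cut off yet still give numbers. Apply one threshold to everyone. At least 50% coverage is a common minimum.
- Keep failed parcels as missing, never as zeros, and have the script use the available participants for each connection. A mixed model handles this, or paired tests can omit her for the affected connections.
- For network averages, drop the same parcels from both her visits. For graph measures or tools needing complete matrices, remove those parcels from everyone or leave her out of that analysis.

If motor or superior parietal cortex is central to your hypothesis, omit her from that comparison and keep her elsewhere. Her anxiety and faster pulse are expected with yohimbine and wouldn't produce NaNs, but check that the break didn't push the run outside your post-dose window. Record the deviation and report the main result with and without her.

In future, repeat the localiser, slice prescription and shim whenever someone comes out, then check coverage on the first EPI volumes.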